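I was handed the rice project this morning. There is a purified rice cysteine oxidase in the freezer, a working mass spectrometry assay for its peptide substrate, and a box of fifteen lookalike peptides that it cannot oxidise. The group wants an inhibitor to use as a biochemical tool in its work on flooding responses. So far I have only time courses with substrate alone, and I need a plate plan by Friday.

My main decision is when the enzyme meets the lookalike. By habit I would give them a head start together, but that can speed Arabidopsis PCO4 up several-fold, turning an inhibitor into an apparent activator. My vehicle wells would not compensate, having never touched a mimic. I don't know whether the rice enzyme behaves likewise, as the evidence covers only PCO4, so I need to check.

I'll take three peptides and run each two ways. In one, the peptide arrives mixed with substrate. In the other, it spends six minutes with enzyme first. Final concentrations and waiting times will match, and each way gets vehicle and an unrelated peptide. I'll sample early, fit the straight portions, and divide by the corresponding vehicle slope.

If the ratios agree, I can keep preincubating. Lower ratios after the head start would suggest slow inhibition. Higher ones would suggest priming, in which case I'll screen the whole box by simultaneous addition and titrate anything clearly below one the same way. I'll also include freshly diluted enzyme, in case the peptides merely preserve activity.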